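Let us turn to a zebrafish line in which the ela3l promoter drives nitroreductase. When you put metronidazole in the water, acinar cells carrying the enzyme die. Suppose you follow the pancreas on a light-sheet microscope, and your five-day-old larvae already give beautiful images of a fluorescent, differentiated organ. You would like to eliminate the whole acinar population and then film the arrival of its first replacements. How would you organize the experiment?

You should organize it around the age at which normal cell division subsides. Whatever does the killing, a promoter can only target cells that have turned it on. Acinar tissue proliferates rapidly until about day seven, and its immature cells probably begin expression too late for an early treatment. Your film would then show a remnant growing back.

So label untreated larvae with EdU in successive 48-hour windows, locate the decline, and try ablations on either side of it. Work out the metronidazole exposure separately. The timing evidence comes from caspase ablation, and you must verify it with your own system.

After washout, collect larvae immediately and every second day through day eight, each group having had two days of EdU. Divide their acinar volume by that of controls of the same age, count reporter-positive nuclei, and measure ela3l and trypsin transcripts.

Pay closest attention to days two through four. You want virtually no acinar cells and almost none carrying EdU. If you find many, postpone treatment. Do not rely on the last frame, because complete and incomplete ablations can look alike by then.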